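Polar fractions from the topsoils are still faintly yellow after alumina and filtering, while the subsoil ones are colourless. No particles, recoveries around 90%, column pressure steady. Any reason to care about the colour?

Probably not. A faint yellow tint is normal in topsoil polar fractions, because they contain more plant pigments and other fresh organic matter than subsoils do. Some of that elutes from alumina with the polar lipids and, being dissolved, passes straight through the filter. With recoveries around 90%, no particles and steady pressure, I would run them as they are. Further cleanup just to remove the colour risks losing analyte.

Colour is also a poor guide to what affects the measurement, so let your routine data tell you if anything needs changing:

- If internal standard areas become consistently lower in topsoils than in subsoils, the matrix may be suppressing ionisation. Rerun one at a fivefold dilution, and dilute the rest if its dilution-corrected response rises appreciably.
- If the reference sample loses response across a batch, material may be collecting in the source. Clean it, and divert the early part of each run to waste.
- If pressure starts climbing or peaks broaden, replace the guard and lengthen the wash at the end of the gradient.

Dissolved material can come out of solution in the freezer, so let stored vials reach room temperature and look for haze before injecting. Sonicate any cloudy ones and refilter through 0.45 µm PTFE if they don't clear. Those that are yellow but clear can go straight on.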